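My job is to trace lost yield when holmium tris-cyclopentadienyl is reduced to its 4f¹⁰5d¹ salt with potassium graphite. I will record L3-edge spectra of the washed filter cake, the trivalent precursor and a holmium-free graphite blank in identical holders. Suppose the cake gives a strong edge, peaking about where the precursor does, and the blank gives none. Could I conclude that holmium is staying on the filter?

Stray signal from the holder or graphite would be most people's objection, but the blank covers that.

I would, though, be reading a peak that two species share. Antibody Fab fragments and inactive heavy-chain dimers similarly share a gel band, which inflates estimates of purity.

Such overlap does harm when the conclusion depends on which species is present. These holmium states peak only about 0.5 eV apart, so intact product could look oxidized. To assign valence, I would need the precursor's second-derivative minimum near 8073 eV, which reduction removes.

My question, however, concerns only the element. Divalent or trivalent, holmium in the cake is holmium missing from the filtrate. I will run the ordinary scans and, given that edge, conclude that the filter retains some.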